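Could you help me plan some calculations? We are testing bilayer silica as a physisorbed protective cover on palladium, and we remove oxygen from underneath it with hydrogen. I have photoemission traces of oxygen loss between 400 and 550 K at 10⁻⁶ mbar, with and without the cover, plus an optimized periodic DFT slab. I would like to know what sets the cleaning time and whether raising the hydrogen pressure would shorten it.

Plan on two parallel sets of calculations, because your traces do not tell you where the silica sits as oxygen disappears. Its sideways position can move a barrier by more than half an electronvolt. Free optimization assumes that the sheet can follow every intermediate, while pinning assumes that it never slides. Avoid freezing it outright, since it needs room to rise over adsorbates.

First, generate every intermediate from your optimized slab, keeping the adsorbates and top palladium layers mobile. In one set, lock the original x and y of all silica atoms and let their heights adjust. In the other, let silica move freely and log its displacement.

Next, run nudged elastic bands for both sets, keeping their energies apart, and for uncovered palladium. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation. Follow hydrogen inward and water outward through both layers. For hydrogen adsorption and desorption, use the top of the whole path as the transition state. Give entry particular care, because at your pressure it could set the cleaning time however much the water barriers differ.

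Then obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), where ΔG‡ is the free energy barrier, with the appropriate pressure and site area factors. Simulate oxygen removal once per set. Multiply each step's forward and backward constants by the same factor and see whether the cleaning time responds.

For your pressure question, rerun both models with more hydrogen. Divide water production per site by its escape constant to estimate trapped coverage, which could become important there.

Finally, check rates and apparent activation energies against your traces. Expect absolute rates to be uncertain, possibly by orders of magnitude, so a closer match will not prove either treatment right. Act on predictions that both share, and quote a range wherever they diverge.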